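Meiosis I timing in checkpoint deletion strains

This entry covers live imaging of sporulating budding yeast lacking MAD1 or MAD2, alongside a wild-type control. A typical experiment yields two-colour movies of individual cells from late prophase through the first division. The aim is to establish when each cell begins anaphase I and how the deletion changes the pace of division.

1. Image Rec8-GFP and Mtw1-tdTomato. The usual marker, Cdc14 release, often precedes kinetochore splitting in these mutants and would place anaphase too early.
2. Mark kinetochore reclustering and then splitting, because these define prophase exit and metaphase I entry.
3. Assign anaphase I to the first frame of sudden, lasting bulk Rec8 loss. Complete disappearance comes too late, since pericentromeric Rec8 remains until meiosis II.
4. Report reclustering to splitting separately from splitting to Rec8 loss. These deletions lengthen the former and shorten the latter, so a total blurs both changes.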